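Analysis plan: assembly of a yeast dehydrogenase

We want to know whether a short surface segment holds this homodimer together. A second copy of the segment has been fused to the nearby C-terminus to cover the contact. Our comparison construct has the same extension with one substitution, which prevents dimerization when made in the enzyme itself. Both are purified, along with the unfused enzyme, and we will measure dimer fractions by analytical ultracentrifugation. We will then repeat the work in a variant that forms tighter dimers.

A hasty analysis would call the block a fusion artifact if both tailed proteins sedimented as monomers. Yet both tails could be binding specifically. In the native symmetric dimer, the substitution damages both partners. A mutant tail faces an intact site and is held beside it at high local concentration.

In a simple model, the uncapped fraction is 1/(1 + C/K), where C is the tail's effective concentration and K is its untethered dissociation constant. For an illustrative C of 10 mM, weakening K from 10 µM to 1 mM still leaves about 90% capped. We will therefore proceed as follows.

1. We will check that the flexible linker lets the motif reach the interface in its native orientation.
2. We will build a scrambled tail as the primary negative control, keeping the composition and linker while moving the key contact residues out of register. This is the most important change. The point mutant will be analyzed as a weakened competitor.
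3. We will compare unfused, native-tail and control proteins at equal concentrations in the same buffer.
4. We will repeat the full comparison in the tighter variant, and whenever the buffer or any activating ligand changes. We will not assume that tighter dimers expel the tail, since whatever strengthens partner binding may also strengthen capping.
5. We will call the block specific if the native tail lowers the dimer fraction and the scramble matches the unfused enzyme across replicates. A block by the point mutant will then suggest residual binding.
6. If the scramble also blocks assembly, we will test a second scramble and the linker alone. Normal assembly in both would suggest accidental binding by the first scramble, while disruption in both would suggest damage from fusion.

Support for this approach comes from one protein, with residual binding inferred rather than measured, so these comparisons must establish which control is inert here.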